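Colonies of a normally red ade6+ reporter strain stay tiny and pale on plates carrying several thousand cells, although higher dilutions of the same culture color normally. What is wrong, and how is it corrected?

The plates are overcrowded. Thousands of colonies compete for nutrients and stop growing while still tiny. Red pigment accumulates when cells have run short of adenine but remain metabolically active, so colonies that starve early stay pale. Normal color at higher dilutions shows that the strain and medium are fine.

- Replate at about 200 to 300 cells per 90 mm plate. For fission yeast, an OD600 of 0.5 is roughly 10 million cells per mL, so 100 µL of a 1:4,000 dilution is about right. Count with a hemocytometer if possible, and plate threefold either side.
- Vortex well and spread evenly, because dense patches stay pale even when the total count is reasonable.
- Grow on low-adenine medium for four to five days at 30 to 32 °C. A day or two at 4 °C afterward deepens the red, but treat the controls identically.

Don't score the crowded plates, since their pallor can be mistaken for loss of silencing, and further incubation rarely rescues them. If a particular colony matters, restreak it beside red and white controls.

When you need to screen many cells, use more plates or 150 mm dishes with about 600 to 800 colonies each. For rare derepressed cells, select on medium without adenine, then check their color at low density.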